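Read hastily, an X-ray scan of muscle embedded in Technovit 9100 suggests that the tissue has no collagen. In fact, embedding can silence collagen's peaks by an unknown mechanism, while leaving those of the shrunken muscle filament lattice. An apparent property of the specimen may belong to its preparation.

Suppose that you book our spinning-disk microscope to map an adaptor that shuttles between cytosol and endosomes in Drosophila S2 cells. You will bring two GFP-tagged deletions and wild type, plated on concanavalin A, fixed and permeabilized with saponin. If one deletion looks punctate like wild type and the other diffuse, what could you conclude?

Both patterns would come from treated material alone, and treatment can remove or move signal unevenly. Your diffuse deletion might resemble the collagen, with real targeting made invisible. Your punctate one might have lost most of its targeting, with a remnant standing out, probably because soluble protein has washed away. A diffuse neighbour does not exclude this, so you could misassign both domains.

Findings vary among laboratories, and for your adaptor this is only a suspicion. Report both requirements as unresolved until you have compared each construct live and processed. Bring living cells with near-endogenous expression and an independent endosome marker. We will help you mask endosomes from that marker, subtract background, and measure their share of total GFP in 20–30 cells per construct, against wild type and free GFP.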